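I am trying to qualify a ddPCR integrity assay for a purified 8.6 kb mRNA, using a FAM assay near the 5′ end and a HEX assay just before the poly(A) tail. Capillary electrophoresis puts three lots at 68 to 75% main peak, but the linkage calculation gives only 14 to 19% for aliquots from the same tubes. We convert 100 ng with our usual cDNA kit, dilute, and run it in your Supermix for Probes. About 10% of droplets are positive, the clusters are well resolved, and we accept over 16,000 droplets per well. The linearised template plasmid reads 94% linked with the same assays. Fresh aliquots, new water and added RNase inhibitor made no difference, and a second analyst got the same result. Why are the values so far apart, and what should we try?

The likeliest cause is reverse transcription. Your linkage measures intact cDNA, and most routine kits contain random primers, which copy an intact RNA as separate pieces. Even with oligo(dT), many enzymes stop short of 8.6 kb. Your plasmid skips this step, so it only validates the ddPCR.

Try one-step RT-ddPCR first, using a one-step kit in place of your supermix. It partitions the RNA before copying it, so both ends share a droplet without needing a full-length cDNA. Either workflow can under-read and results vary between labs, so check it on RNA of known integrity.

Run one lot with one-step and your current method, plus a no-RT control for residual template and a heat-fragmented control. A jump in linkage confirms the cause.

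If one-step still reads low, try two-step with one specific primer downstream of the HEX amplicon, or oligo(dT) alone, and a processive, low RNase H enzyme such as SuperScript IV. Heat 10 to 100 ng RNA with dNTPs and primer (2.5 µM anchored oligo(dT) or 0.1 µM specific) at 65°C for five minutes, chill, then extend at 50 to 55°C for 30 to 60 minutes. Inactivate, treat with RNase H, and dilute gently. A remaining excess of HEX-only molecules suggests early stopping, so try a group II intron enzyme such as Induro.

Don't expect an exact match to electrophoresis. Incomplete copying lowers linkage, while 3′ priming misses fragments lacking that end. Qualify against defined mixtures of intact and fragmented RNA, correcting for chance double positives.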